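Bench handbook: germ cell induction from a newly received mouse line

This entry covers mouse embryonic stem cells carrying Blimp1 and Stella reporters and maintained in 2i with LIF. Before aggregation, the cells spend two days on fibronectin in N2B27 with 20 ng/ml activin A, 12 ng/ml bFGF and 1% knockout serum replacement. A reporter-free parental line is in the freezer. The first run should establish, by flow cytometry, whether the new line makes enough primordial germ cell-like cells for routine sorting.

Use the standard 500 ng/ml BMP4 in the aggregates, and run BMP4-free aggregates as the negative control. That control becomes unsafe when preinduction contains BMP4 and a WNT agonist, because some lines then form germ cell-like cells without further BMP4 and are inhibited by more. Here the preinduction factors are activin A and bFGF, so aggregation supplies the first added BMP4 and the usual design holds.

1. Inspect the cells after two days. They should form a flat, epiblast-like layer. Proceed on time, because competence to respond to BMP4 is brief.

2. Dissociate them and seed 2,000 cells per low-attachment, round-bottom well in standard GMEM medium with 15% knockout serum replacement. Equal starting numbers make yields comparable.

3. Add 500 ng/ml BMP4, 1,000 U/ml LIF, 100 ng/ml SCF and 50 ng/ml EGF. BMP4 triggers specification, while the other factors support survival and growth.

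4. Prepare matched wells lacking only BMP4. These should contain few or no germ cell-like cells, so they show the background of cells cultured as aggregates.

5. Analyze on days 4 and 6, excluding dead cells. Set the gates against the BMP4-free wells and check autofluorescence with the parental line. Two time points help because Blimp1 comes on before Stella.

6. Record the double-positive percentage, and multiply that fraction by live cells per aggregate. A high percentage from tiny aggregates may still be too little to sort.

7. Confirm Prdm14, Tfap2c and Nanos3 expression in sorted cells, since fluorescence alone does not establish identity.

8. Repeat from a separate passage before approving the line, because efficiency varies between runs. If induction is weak, check preinduction timing, cell health and BMP4 activity. Withdrawing BMP4 would simply remove the inducing signal.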